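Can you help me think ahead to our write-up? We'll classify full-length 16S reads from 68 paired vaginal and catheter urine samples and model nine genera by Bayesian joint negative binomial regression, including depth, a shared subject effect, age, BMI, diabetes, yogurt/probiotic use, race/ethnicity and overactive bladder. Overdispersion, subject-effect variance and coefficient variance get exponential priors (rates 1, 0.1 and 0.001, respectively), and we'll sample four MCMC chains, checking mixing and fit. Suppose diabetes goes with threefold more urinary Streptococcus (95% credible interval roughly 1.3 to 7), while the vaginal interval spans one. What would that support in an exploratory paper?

The natural reading is that women with diabetes have roughly three times the relative abundance of Streptococcus in catheter urine, after adjustment for your other covariates, with anything from a modest to a large increase being plausible.

Could your prior rates have produced that? They would have to constrain the model tightly enough to compete with 68 pairs of samples. Their means are 1 for overdispersion, 10 for subject-effect variance and 1,000 for coefficient variance. A threefold effect is only 1.1 on the natural log scale, so the last is very permissive, and it favours neither direction. The subject-effect prior is also broad. The overdispersion prior is the tightest, but it still allows values of several units, and the counts carry substantial information about that parameter. Reasonable alternative rates might nudge the interval's ends, but are unlikely to change the direction or rough size of the effect.

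Provided mixing and fit are satisfactory, the straightforward reading holds. Report the priors and the full set of comparisons, and describe the vaginal result as inconclusive, since an interval spanning one doesn't establish that the sites differ. You could write: "In an exploratory analysis of nine genera, diabetes was associated with approximately threefold higher relative abundance of urinary Streptococcus (95% credible interval 1.3 to 7), with no clear association in vaginal samples."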